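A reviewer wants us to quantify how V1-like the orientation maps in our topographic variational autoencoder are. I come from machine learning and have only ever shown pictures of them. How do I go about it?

Measure the model as a physiologist would, then report selectivity, retinotopy, smoothness and pinwheel density. Present gratings at 16 orientations, 8 phases and several spatial frequencies. At each unit's best frequency, average the response magnitude over phase, then sum those responses as vectors at twice the stimulus angle. Half the resulting angle is the preference, and the length divided by the summed response is the selectivity (one minus circular variance).

Your sheet can stand in for cortex only if it is retinotopic, meaning that receptive-field positions progress smoothly across it. Grouping units by correlated energy doesn't guarantee that, so check by fitting Gabors and coloring the sheet by their x and y centers. Then plot well-fitted units at those centers, colored by orientation, and test clustering against shuffled orientations. Compare spacing and pinwheels with V1 only if domains survive there without smoothing.

For smoothness, plot orientation difference against distance on the sheet. Next, Fourier transform the complex map. V1 shows a ring, whose peak wavelength is the column spacing. Pinwheels are points around which preference turns through 180 degrees. Their number per squared column spacing is the standard figure, and is close to π in ferrets, tree shrews and galagos.

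Report these over five to ten seeds, alongside shuffled unit positions and a model without topography. Include spectrum-matched noise too, because it can also give densities near π. The TDANN (topographic deep artificial neural network) code provides a useful template for benchmarking networks.

Smoothing changes pinwheel counts considerably, so treat all maps identically and show a few kernel widths. If your sheet spans only two or three column spacings, or has no spectral ring, density is unreliable, so train a larger one or rely on the other measures.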